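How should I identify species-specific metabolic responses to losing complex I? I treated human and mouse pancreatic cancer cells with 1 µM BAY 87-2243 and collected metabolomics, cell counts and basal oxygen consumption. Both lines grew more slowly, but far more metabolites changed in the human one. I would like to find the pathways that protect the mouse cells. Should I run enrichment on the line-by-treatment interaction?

First establish, separately for each line, the lowest dose that eliminates maximal respiration. Otherwise your interaction may just compare complete with partial inhibition. The requirement for BAY 87-2243 can differ by more than tenfold, and neither reduced growth nor low basal respiration proves you have met it.

Run a series from submicromolar levels to at least 20 µM. Follow the drug with oligomycin, pretitrated FCCP, and rotenone/antimycin A, which gives background. Look for (treated FCCP rate − background) / (vehicle FCCP rate − background) to approach zero, using each well's own background.

Then verify that each dose leaves 72-hour growth of matched complex I knockouts unchanged in medium containing pyruvate and uridine. Also check that treated, permeabilized parental cells make ATP from succinate but no longer from pyruvate and malate. EVP 4593 may vary less between lines, though that rests on limited evidence and it needs the same checks.

If either dose changes, repeat that metabolomics before running enrichment. Even then, one line per species cannot establish a species effect.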